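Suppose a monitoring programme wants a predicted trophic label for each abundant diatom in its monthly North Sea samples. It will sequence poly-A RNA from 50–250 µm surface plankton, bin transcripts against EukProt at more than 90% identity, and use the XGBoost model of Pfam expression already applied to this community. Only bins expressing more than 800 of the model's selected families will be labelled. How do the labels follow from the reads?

Start by asking whether the labels for these particular taxa depend on the reference, because that decides how much work is needed.

Reads are assembled into transcripts, and matches to a database assign those transcripts to species. Expression within each species bin is summed by Pfam family, and the classifier sees only that profile. The database therefore lies upstream of every label. For some North Sea dinoflagellates, replacing EukProt with an extended PhyloDB changes the label enough to produce a seasonal switch. Claims about them need both binnings and a comparison with pathway expression.

The programme, however, is labelling diatoms with enough expressed families to classify. In this region and size fraction, with this model, such bins get the same calls from both databases. It follows that binning again would repeat a comparison whose answer is known.

The remaining steps are the ordinary ones. Retain the selected Pfams, set missing families to zero, apply the scaler from training and classify the qualifying profiles. Use EukProt alone, and report each diatom's monthly majority call as its predicted mode.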